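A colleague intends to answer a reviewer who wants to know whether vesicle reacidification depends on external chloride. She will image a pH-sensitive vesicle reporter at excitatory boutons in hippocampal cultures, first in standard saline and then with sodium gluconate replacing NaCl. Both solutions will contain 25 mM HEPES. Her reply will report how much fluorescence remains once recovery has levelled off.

Repeat both conditions in 5 mM HEPES, and add methanesulfonate in 25 mM. As drafted, the plan will mislead the reviewer: gluconate in ordinary HEPES leaves these vesicles partly acidified, while the equally buffered chloride control recovers. Lowering the buffer or changing to methanesulfonate removes that residual signal, so low chloride alone cannot explain it. One hunch is that gluconate does some buffering itself, though I wouldn't bet against other causes. She should compare each substitute with chloride at the same HEPES concentration and report their shared slowing as the chloride effect.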